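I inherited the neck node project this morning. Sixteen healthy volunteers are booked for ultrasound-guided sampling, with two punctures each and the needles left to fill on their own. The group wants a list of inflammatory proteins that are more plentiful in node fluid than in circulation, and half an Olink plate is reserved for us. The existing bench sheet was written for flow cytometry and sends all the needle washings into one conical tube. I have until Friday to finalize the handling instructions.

How much fluid will I really have? It will be microliters, so even one wash dilutes it about a hundredfold. The shared conical would add mostly buffer. I will specify a fresh 23G needle per pass into the same node, and four separately collected 1 mL flushes of ice-cold PBS per needle. After five minutes at 400 g, the cells can be combined, but each supernatant goes to −80°C alone.

My instinct is to measure the undisturbed first puncture. Yet recovery can matter more than cleanliness, and pass two, flush one, tends to be richer and more reproducible. That will be my default, even if it is reddish. Support for this is slim, so I will run both first flushes from the earliest volunteers and compare abundance, correlation between donors, and proteins undetected in blood.

That last measure needs blood at the same dilution. I will load an identical needle from a finger prick, flush with 1 mL, and use the same processing and detection cutoff. Few monocytes and plentiful follicular helper T cells would further argue against heavy carryover.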